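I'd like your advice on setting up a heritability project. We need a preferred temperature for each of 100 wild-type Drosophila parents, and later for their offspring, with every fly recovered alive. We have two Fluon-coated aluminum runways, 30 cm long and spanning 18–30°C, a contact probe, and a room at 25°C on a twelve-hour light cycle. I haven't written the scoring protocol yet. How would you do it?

Start with the fact that you need many separate scores, all comparable, from very few instruments. In that position, the time given to each subject sets the length of the session, and anything that changes during the session gets recorded as a difference between subjects.

Flies favor progressively warmer temperatures through the light period. If you borrowed the 20–30 minutes used for groups, you would be tempted to test from morning to evening. With families in random order, the added variation would tend to weaken the resemblance between parents and offspring, and you would underestimate heritability.

Happily, one fly on its own settles in about three minutes. A single reading then gives much the same preference as a wait of 10–20 minutes, and you needn't track it. This is known from limited observation, without an established explanation.

Give the gradients about ten minutes to equilibrate. Introduce one fly, leave it undisturbed for three minutes, and measure the temperature where it sits. Then retrieve it and recheck the gradient. With one to two minutes of handling, each runway takes 24–30 flies in two hours, so budget two or three afternoons for the parents. Mix the families across runways and days, and use the same two-hour mid-afternoon window for both generations.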